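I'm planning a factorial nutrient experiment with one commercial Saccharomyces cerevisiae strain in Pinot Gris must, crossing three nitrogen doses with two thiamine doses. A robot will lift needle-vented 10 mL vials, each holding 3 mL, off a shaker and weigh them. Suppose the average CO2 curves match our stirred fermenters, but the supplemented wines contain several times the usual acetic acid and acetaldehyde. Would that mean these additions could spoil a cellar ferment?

Blaming the nutrients would charge them with something your vials can produce unaided. A 3 mL fill combined with shaking gives acetic acid and acetaldehyde far above wine levels, while mean CO2 curves still resemble an agitated bioreactor's. Oxygen uptake is one possible cause, though uneven yeast suspension and gas stripping are candidates too. That format also gives poorer replicate agreement than shaken 5 mL, which in turn trails static 5 mL.

Labs don't all get the same results, so give the robot a preliminary job. Ferment unsupplemented must at 24 °C with 26G vents, using six static 5 mL vials alongside six each of 5 mL and 3 mL at 175 rpm. Compare means, standard deviations and coefficients of variation for kinetics and both compounds. At 5 mL, expect shaking to speed fermentation and usually lower acetic acid.

Discard any format far above roughly 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde. If static 5 mL is tighter on both measures of spread, run the factorial there and judge the additions against unsupplemented controls.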